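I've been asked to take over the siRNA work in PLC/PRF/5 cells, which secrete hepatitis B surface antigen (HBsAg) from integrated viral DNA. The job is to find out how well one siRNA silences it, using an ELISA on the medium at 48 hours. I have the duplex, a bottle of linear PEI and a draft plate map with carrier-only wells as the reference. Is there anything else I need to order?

I need a non-targeting siRNA. In HepAD38 cells, branched PEI loaded with unmodified, non-targeting DNA of 30–40 nucleotides brings HBsAg down by about half, though the polymer and the DNA each do nothing alone. Carrier-only wells would never show that. It isn't established that the same holds for linear PEI or siRNA, but I can't presume they are exempt.

Why would a complex do this? It possibly interferes with the assembly or release of antigen particles, or it might hide the antigen from the assay. I don't have to settle that, because either would mislead me about my sequence and the check is the same.

For single-stranded DNA in HepAD38, I'd simply move to X-tremeGENE 9 or One-step DNA Transfecter. Here I'll test my own system, running carrier alone beside carrier with a non-targeting duplex of the same length, chemistry, dose and PEI ratio. Lower HBsAg with the complex at 48 hours would mean a sequence-independent component, and I'd then try that complex as my reference. The control duplex goes on today's order.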